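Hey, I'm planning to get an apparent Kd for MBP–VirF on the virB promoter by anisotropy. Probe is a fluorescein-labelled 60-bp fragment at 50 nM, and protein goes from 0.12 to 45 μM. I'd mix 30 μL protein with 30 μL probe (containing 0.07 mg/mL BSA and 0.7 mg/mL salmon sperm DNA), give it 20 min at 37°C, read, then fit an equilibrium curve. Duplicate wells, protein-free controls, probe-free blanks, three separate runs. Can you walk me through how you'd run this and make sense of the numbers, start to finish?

I'd start with the twofold dilution: if those are premix concentrations, the wells contain 25 nM probe, 0.06–22.5 μM protein and 0.35 mg/mL salmon DNA.

Could 20 minutes be too short? That would require an equilibration half-time above roughly five minutes. Even a modest association rate of 10⁴ per molar per second gives about a minute at 1 μM, so I doubt it. One reread at 40 minutes would confirm this.

The competitor matters more, since roughly 0.5 mM base pairs could sequester protein and shift the midpoint upward. That is acceptable for an apparent Kd, provided I report the competitor concentration.

So I'd run it as planned, diluting protein in constant buffer, incubating covered and reading at 37°C. I'd subtract matching probe-free blanks from each polarised channel, calculate r = (parallel − G × perpendicular)/(parallel + 2G × perpendicular), and check that total intensity stays steady. Then I'd fit r = r₀ + Δr × P/(Kd + P) against final protein concentration, using the protein-free wells to anchor r₀. Probe depletion is negligible for a micromolar midpoint. I'd fit each run separately and report the mean and spread as the apparent Kd under these conditions, or a lower bound if no plateau emerges.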